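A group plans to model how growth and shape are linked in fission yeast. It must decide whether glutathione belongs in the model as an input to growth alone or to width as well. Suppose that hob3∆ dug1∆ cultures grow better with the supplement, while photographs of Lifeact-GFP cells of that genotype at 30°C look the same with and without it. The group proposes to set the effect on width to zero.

Do the photographs justify zero?

They do not. Glutathione narrows untagged cells of this genotype to about wild-type width. The reporter may mask that response, or it may go unnoticed without measurement.

What should be measured instead?

Measure septal width in untagged wild type, hob3∆ and hob3∆ dug1∆, and subtract treated from untreated width within each strain. The deletion alone corrects much of the defect, so each needs its own control.

What belongs in the model?

Enter the untagged estimates separately by genotype, because glutathione narrows the mutant only when Dug1 is absent.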